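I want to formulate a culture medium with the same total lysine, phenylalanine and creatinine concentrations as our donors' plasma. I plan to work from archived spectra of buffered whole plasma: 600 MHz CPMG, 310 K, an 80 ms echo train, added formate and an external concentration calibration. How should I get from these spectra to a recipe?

Consider that those spectra are designed to hide one component of a mixture, and your compounds associate with that component. Whatever binds briefly to a macromolecule shares its rapid relaxation, so its peak comes through both smaller and wider. Here plasma protein is responsible, and a recipe copied from the integrals could supply as little as half the intended lysine.

The extra width tells you how much to restore. Run well-shimmed, protein-free standards containing formate, matching the archive's buffer, temperature and apodization. For each donor, fit one resolved line per metabolite and find how much wider it is at half height than in the standard. Deduct the corresponding difference for formate, which doesn't bind and so reflects shimming. At your settings, total concentration is approximately visible concentration × (1 + 0.567 × the remaining Hz). Allow for the buffer dilution, correct each donor separately, and base the recipe on the average of those estimates.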